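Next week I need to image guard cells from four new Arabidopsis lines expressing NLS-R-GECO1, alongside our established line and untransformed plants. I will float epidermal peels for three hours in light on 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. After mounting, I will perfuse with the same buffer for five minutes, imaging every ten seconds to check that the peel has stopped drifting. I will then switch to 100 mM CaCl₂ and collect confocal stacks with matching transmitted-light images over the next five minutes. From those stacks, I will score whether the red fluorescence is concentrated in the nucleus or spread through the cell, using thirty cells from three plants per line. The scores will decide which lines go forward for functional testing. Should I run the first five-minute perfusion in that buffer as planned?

The peels will already have spent three hours in this buffer, so perfusing it for five more minutes introduces no new osmotic or ionic condition. That suits a step meant to let the tissue settle. A different solution could change guard cell turgor and cause some of the very movement I am waiting out.

High potassium and low calcium do affect membrane potential and calcium signalling, and the onset of flow might provoke a transient. Would either alter my score? They would matter if I were measuring resting calcium or the size of a response. Here I am only asking where the fluorescence lies, which depends mainly on whether the localisation signal gets the protein into the nucleus. A brief calcium rise changes the sensor's brightness, with little reason to redistribute it, and the early frames are not being scored anyway.

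R-GECO1 is dim at low calcium, so a weak line may be hard to see during those first minutes. Cell walls in transmitted light are enough to judge drift, however, and the scored stacks come after 100 mM calcium chloride, which should favour a brighter signal. Calcium is expected to rise in both cytosol and nucleus, so mislocalised sensor should show itself too. Thirty or so preliminary frames could cause some bleaching, but at ordinary imaging power that should be modest, and it would not readily turn a diffuse pattern into a nuclear one.

The strong calcium solution may shrink the cells and shift the focus, although stacks with matching transmitted-light images can accommodate that for so coarse a score. Untransformed plants will show how much red signal comes from chloroplasts, and the established line will show what nuclear targeting looks like after identical handling. Whether the new lines report calcium faithfully remains a matter for the functional tests.

I see no likely route from this perfusion to choosing the wrong lines, and I am fairly confident that changing it would gain nothing. I will run the five minutes in that buffer as planned.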